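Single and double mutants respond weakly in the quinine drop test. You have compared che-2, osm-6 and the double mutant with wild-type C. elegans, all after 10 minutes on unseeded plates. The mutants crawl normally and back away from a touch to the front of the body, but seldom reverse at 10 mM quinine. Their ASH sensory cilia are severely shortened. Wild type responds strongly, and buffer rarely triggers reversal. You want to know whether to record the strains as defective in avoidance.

Record them as defective under these conditions, using the ordinary comparison with wild type.

A weak early response deserves a longer look when the missing genes encode signaling inhibitors. For example, rgs-2 and rgs-3 mutants become hypersensitive after about 30 minutes without food, and their double mutant after 45 to 60, probably as excess signaling subsides. Such strains must be followed for at least an hour beside wild type. Your strains instead have a structural fault in the sensory endings that detect quinine. An hour's fast will not rebuild those cilia, so there is no reason to add that series.

Score at least 40 animals per strain and solution across three days, keeping the same wait and counting reversals within four seconds of contact. Subtract the wild-type fraction from each mutant fraction, and report the difference with its confidence interval, dose and time off food. This sample gives a precision of roughly 20 percentage points, which is adequate for a large defect. Use more animals to distinguish the mutants from one another.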